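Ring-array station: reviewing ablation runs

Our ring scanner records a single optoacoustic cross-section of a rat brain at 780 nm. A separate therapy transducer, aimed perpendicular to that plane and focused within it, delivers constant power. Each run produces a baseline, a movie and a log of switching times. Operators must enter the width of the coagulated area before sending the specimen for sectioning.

1. Average fractional change from baseline in thin rings around the focus, because single pixels are noisy.
2. Keep only power-on frames, because cooling lowers the signal too.
3. Flag rings that climb and then drop. Coagulation probably scatters light away from the core, so picking the brightest pixels can miss it.
4. Enter the outermost flagged ring's inner and outer diameters, since the edge probably lies between them.
5. Compare with stained sections, because not every lab sees this reversal.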